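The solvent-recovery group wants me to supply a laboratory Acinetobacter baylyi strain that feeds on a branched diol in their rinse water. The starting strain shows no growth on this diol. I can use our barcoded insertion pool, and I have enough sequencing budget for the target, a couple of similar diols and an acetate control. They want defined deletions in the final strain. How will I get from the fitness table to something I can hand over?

The tempting route is to delete the winner and ship it. But nearly everything in this pool will be unable to grow, so even a feeble mutant could score enormously. I need replicate curves of the in-frame deletion beside wild type, with the diol as sole carbon source.

I also mustn't throw away the trailing regulators. In a Ralstonia strain on glutarate, the top deletion gives very little growth until a weakly enriched repressor is deleted too, although that second deletion gives none alone. This isn't established for Acinetobacter or diols, so I'll have to check it here.

I'll list regulators positive on my target, filtering for fitness above 1 and t above 4 on at least one diol. If the winner grows poorly, I'll favor a partner that scores strongly on a similar diol but not acetate and sits near catabolic genes. Then I'll compare lag, rate and final density for the double, both singles and wild type across the diols. I'll hand over a single if it suffices, and otherwise test the double before abandoning either gene.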